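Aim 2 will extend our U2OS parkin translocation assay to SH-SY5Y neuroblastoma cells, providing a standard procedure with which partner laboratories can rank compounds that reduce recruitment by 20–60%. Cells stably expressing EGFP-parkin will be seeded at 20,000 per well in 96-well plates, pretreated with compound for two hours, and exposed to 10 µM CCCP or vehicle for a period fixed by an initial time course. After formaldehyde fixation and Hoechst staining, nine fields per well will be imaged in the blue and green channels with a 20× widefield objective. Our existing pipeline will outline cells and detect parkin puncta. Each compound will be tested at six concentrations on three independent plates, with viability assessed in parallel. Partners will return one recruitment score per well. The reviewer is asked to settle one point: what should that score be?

We need a score that falls in proportion to recruitment, because we're ranking partial effects. The percentage of positive cells is familiar, but a cell recruiting half as much parkin can still count as positive. Puncta per cell looks more graded, yet damaged mitochondria cluster, and in small SH-SY5Y cells at 20× several can merge into one object. Stronger recruitment could then give fewer puncta. The fraction of a cell's green fluorescence lying in puncta avoids both problems, since merging largely preserves summed intensity.

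What could mislead us about that fraction? Differences in illumination and overall brightness mostly cancel in the ratio, and plate controls absorb much of the remainder. The time course lets us choose a point before the plateau, and the parallel viability assay covers overt toxicity.

We are still trusting that what a U2OS pipeline calls a punctum in these cells is parkin on mitochondria. With only blue and green channels, we never test that. SH-SY5Y cells have little cytoplasm, so a bright rim or rounded cell body could be detected as recruitment, while a real cluster could exceed the size filter. Every partner could then reproduce the same wrong ranking. We can check this once during the planned time course by staining TOM20 in far red, including vehicle and a partially inhibited condition, and comparing the 20× score with mitochondrial parkin enrichment in the same cells at higher resolution. We lock the detection settings when the two track each other.

The score should be the fraction of cellular EGFP-parkin intensity in puncta, including merged clusters. We calculate it per cell after background subtraction, average over all expressing cells in the well, including those without puncta, and scale it so that the same plate's vehicle control is 0 and CCCP alone is 100. I'm fairly confident this is the best ranking score these images can provide, though less sure the U2OS detection settings will transfer unchanged.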